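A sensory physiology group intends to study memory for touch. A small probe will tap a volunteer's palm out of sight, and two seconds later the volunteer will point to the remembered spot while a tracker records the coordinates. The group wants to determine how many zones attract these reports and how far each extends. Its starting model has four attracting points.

A report equals the stimulus plus bias plus noise. Feeding reports to successive people reapplies the shared bias, so the settled distribution maps attraction without a preset count. Four fitted points cannot reveal a fifth zone.

For dots on grayscale images, this produces graded clusters that outnumber classic prototypes on shapes and are poorly captured by 20 in scenes. For touch, that isn't established. Try such chains, smooth their settled endpoints, and state smoothing and tap duration with any count. Fit prototypes to equally many responses, then adopt whichever better predicts fresh single-trial error directions, the fit or rising density.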